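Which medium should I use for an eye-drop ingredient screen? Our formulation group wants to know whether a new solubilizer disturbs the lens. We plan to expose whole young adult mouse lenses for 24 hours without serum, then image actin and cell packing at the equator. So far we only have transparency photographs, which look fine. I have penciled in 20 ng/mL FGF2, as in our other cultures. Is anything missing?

Cut the FGF2 to 1 ng/mL in every well. That is enough to keep equatorial fibers close to normal for a day. At 20 ng/mL, the growth factor itself damps basal protrusions and crowds the tips together, so a disruptive ingredient could pass as harmless. Omitting it distorts packing too, and explant recipes are far higher because they drive differentiation.

This dose rests on limited imaging, so compare untreated cultures with freshly fixed lenses. You want smooth hexagonal bases on the youngest fibers and lamellipodia just behind them. Once those match, titrate your solubilizer.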